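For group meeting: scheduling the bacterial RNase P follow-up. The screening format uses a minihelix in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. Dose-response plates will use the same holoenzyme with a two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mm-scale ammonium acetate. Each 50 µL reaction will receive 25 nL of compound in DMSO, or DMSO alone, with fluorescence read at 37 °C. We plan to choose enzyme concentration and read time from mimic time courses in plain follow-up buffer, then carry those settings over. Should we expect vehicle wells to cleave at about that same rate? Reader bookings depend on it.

The rate will carry over if the vehicle wells closely resemble the reactions used to choose the settings. The screen differs considerably from the follow-up in substrate, magnesium and salt, and each of those can change RNase P activity. However, the time courses will already use the two-strand mimic in follow-up buffer, taken here to contain about 100 mM ammonium acetate. Those differences are therefore absorbed into the calibration, as is any effect of lower magnesium on holoenzyme folding or mimic annealing.

That leaves the solvent. At the screening level of 10%, DMSO can destabilize RNA base pairing and could plausibly shift cleavage or fluorescence, so a calibration in plain buffer would be questionable if the plates contained that much. But 25 nL in 50 µL is only 0.05%, or about 7 mM, which is two hundred times less. The resulting change in duplex melting temperature should be a small fraction of a degree, with negligible changes in water activity and viscosity. Even a substantial solvent effect in the screen would give little reason to expect one here.

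The droplet will briefly be concentrated where it lands, but such a small, fully miscible volume disperses during ordinary mixing and exposes very little of the enzyme. Temperature introduces no mismatch either, assuming that the time courses are run at the same 37 °C as the plates.

Vehicle wells are thus very likely to cleave at about the rate measured in plain follow-up buffer, within normal variation between wells. Choose the enzyme concentration and read time as planned, and book the reader on that basis.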